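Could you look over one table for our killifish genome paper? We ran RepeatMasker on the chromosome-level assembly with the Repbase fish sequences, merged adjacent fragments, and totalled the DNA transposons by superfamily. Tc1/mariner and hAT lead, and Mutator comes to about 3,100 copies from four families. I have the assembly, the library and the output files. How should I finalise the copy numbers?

Test those four families first. RepeatMasker simply repeats the library's labels, and vertebrate Mutator entries can lack transposase support, so all 3,100 assignments could be wrong.

Translate each consensus in six frames and align it to trusted transposase DDE catalytic domains, excluding the tested entries from your references. Require Mutator's three catalytic residues and surrounding conserved blocks. Count families that pass, plus those sharing termini and target site duplications with a validated family. If none qualifies, enter "none confirmed" and footnote the raw total. This does not establish absence, since old elements can lose the domain.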